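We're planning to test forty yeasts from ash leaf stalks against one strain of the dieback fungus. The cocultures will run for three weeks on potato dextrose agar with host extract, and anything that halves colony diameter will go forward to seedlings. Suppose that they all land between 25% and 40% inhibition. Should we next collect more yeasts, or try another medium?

Best answer: Before doing either, consider what a cutoff based on size can see. It adds up all the growth since the start, and says little about the condition of that growth at the end. Two treatments can tie even though one leaves its target healthy and the other leaves it dead.

That happens with yeasts and this fungus. Killers can give the same unremarkable inhibition as other yeasts, possibly because the hyphae lyse only after the colony has expanded. Your apparently uniform collection could contain several, and you would write it off as useless.

The next experiment is therefore to find out whether the fungus can grow again. Cut equal plugs from the same position in every pathogen colony, controls included, keeping clear of the yeast, and put them on fresh medium. After about two weeks, calculate vitality as 100 × treated regrowth/control regrowth, leaving out the plug. Values near 100 mean reversible suppression. Zero suggests death, but flag any plug from which yeast emerges.

As you haven't started, build in a second pathogen strain, since killing may not carry over between strains, and a non-antagonistic isolate, which can itself give 15–30% inhibition. With three plates per pairing, prefer yeasts that sharply cut regrowth of one strain and inhibit the other beyond that baseline.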